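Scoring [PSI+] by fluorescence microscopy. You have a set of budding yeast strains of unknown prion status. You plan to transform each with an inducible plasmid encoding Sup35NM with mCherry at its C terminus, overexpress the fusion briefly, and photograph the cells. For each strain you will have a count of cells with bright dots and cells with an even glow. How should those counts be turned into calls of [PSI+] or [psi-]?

The usual approach is to call dots [PSI+] and an even glow [psi-], but with this fusion that gives false negatives. Across backgrounds and prion variants, [PSI+] cells usually look diffuse with Sup35NM-mCherry under conditions in which Sup35NM-GFP shows foci. Whole strains get the wrong call.

The construct will seem sound. It enhances nonsense suppression and toxicity in [PSI+] cells, and it forms rings and induces the prion in [psi-][PIN+] cells. None of that shows that it reveals existing aggregates. The cause of the failure is unsettled, and neither MG132 nor deletion of PEP4 or PRB1 fixes it.

To get reliable calls, proceed as follows.

1. Change the reporter to Sup35NM-GFP. This matters most. If you need red, use Sup35NM-TagRFP-T with a Leu-Asp linker, which gives GFP-like foci, although the evidence is images from one background. Both fusions increase toxicity in [PSI+] cells.
2. Induce known [PSI+] and [psi-][pin-] strains beside the unknowns, with the same construct, conditions and, if possible, background. For the CUP1 promoter, 50 µM copper sulfate works. Compare the fractions of cells with foci.
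3. Test any other reporter beside GFP in those controls. Accept it if it shows foci about as often as GFP in the positive and stays diffuse in the negative. If neither shows foci, check the induction and the control's prion status.
4. Add a [psi-][PIN+] control, since the GFP and TagRFP-T fusions can create [PSI+] in such cells. Rings indicate new aggregation, but dots can also be new.
5. Confirm status in uninduced cells. With a suitable nonsense marker, look for loss of suppression after three passages on 4 mM guanidine hydrochloride.

Accept a diffuse result only from a construct that performs like GFP in the known positive. Retest with GFP every [psi-] call that rests on mCherry alone.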